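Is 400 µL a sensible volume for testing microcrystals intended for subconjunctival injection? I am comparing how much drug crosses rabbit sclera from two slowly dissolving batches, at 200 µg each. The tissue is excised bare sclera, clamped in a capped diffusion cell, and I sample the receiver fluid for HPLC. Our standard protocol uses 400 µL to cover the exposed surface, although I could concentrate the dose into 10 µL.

Yes, use your standard 400 µL.

Volume becomes a concern when slowly dissolving particles are injected under the conjunctiva of a living animal. There, a large bleb can deliver less to the retina than a compact one, possibly because it meets more blood vessels and lymphatics or leaks through the needle track. Your tissue is bare sclera in a closed cell. It has no circulation, lymph drainage or needle track, so those losses cannot occur. A 10 µL drop would just risk uneven coverage and dry tissue.

Give both batches the same volume, dose and exposed area, and mix each suspension well before loading. Check for leaks and trapped bubbles, hold the temperature steady, and keep the stirred receiver well below saturation. Plot cumulative drug transferred per unit area against time, correcting for the samples you withdraw, and compare the slopes of the linear portions. That gives you the flux across sclera for each batch, which is what you set out to measure.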